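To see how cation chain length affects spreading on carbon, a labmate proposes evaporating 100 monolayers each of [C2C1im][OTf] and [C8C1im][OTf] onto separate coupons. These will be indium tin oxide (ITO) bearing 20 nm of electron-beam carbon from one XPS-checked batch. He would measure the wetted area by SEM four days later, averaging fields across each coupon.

His averages could pass off a difference in surface as a chain-length effect. At this dose, SEM gives qualitative evidence that ITO shows between [C2C1im][OTf] droplets and that carbon detaches at the edge under [C8C1im][OTf]. Earlier XPS guarantees nothing after dosing. He should try both below 100 monolayers, where a safe dose for the shorter cation has yet to be found. He should then examine gaps and edges at high magnification against dosed bare ITO and identically handled, undosed carbon. Approve the comparison only at a common dose that leaves both coatings intact, with edges excluded.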